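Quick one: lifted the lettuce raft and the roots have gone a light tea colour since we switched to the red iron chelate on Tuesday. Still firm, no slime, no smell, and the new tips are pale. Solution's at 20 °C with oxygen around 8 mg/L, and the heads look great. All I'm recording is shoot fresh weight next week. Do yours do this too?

That's normal with red iron chelate. It's almost certainly Fe-EDDHA or a close relative, which stains roots a tea colour within days. Firm roots, pale tips and no smell, in cool, well-oxygenated solution, all point to healthy plants, and the stain won't affect shoot fresh weight.

Carry on to harvest as planned. I'd only look again if the roots turn soft, their outer layer slips off between your fingers, or the heads wilt at midday. Next week, cut at the same height and time of day, and weigh each head straight away, as lettuce loses water quickly.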